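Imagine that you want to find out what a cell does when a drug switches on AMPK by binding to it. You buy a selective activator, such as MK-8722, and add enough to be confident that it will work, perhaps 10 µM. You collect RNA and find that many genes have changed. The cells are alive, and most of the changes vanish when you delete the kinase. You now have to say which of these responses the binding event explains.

You cannot say yet, because there are two ways from that bottle to the kinase. The drug binds AMPK, but at high concentrations it can also hinder mitochondria, raising AMP. Deleting AMPK closes both paths, and cells can survive with impaired respiration, so neither control separates them.

Your most useful decision is the dose. Run a series from about 0.1 to 10 µM under the conditions of the real experiment, with phenformin alongside as a known stressor. Follow phosphorylation of two substrates, ACC and raptor, and of Thr172 on AMPK itself. You want the first dose at which the substrates respond strongly while Thr172 has barely moved. For MK-8722, expect roughly 1 µM or below, although that guide comes from short exposures in only a few cell types.

What if Thr172 gets brighter? Take it as a warning. It may reflect stress, or merely protection from phosphatases. To find out, compare cells expressing normal γ1 with cells expressing the R299G mutant, which is insensitive to AMP. Direct responses should survive, while those driven by AMP should shrink.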